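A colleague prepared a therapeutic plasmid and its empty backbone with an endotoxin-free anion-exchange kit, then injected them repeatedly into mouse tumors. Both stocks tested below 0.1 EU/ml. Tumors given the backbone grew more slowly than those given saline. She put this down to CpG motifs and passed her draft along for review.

The CpG explanation is premature. Kits can carry over bacterial immunostimulants that endotoxin testing misses, so she should repurify both plasmids. To DNA at 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2, add 0.03 volumes of TE-equilibrated Triton X-114. Vortex, ice for 15 minutes, warm at 37°C for ten, and spin at 400 × g for two at room temperature. Keep the upper phase. After three extractions, precipitate with isopropanol and retest beside untreated stock and saline. A vanishing delay implicates contamination.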